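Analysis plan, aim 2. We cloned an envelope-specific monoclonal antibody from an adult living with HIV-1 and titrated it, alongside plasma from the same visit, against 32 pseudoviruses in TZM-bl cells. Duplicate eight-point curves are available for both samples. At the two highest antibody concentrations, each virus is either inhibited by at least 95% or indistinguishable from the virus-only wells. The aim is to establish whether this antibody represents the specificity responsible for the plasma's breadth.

Antibody potency will be expressed as IC50. That endpoint misleads when curves level off near or below 50%, because partly neutralized viruses are then scored as resistant, and an absolute IC20 checked against control antibodies is needed. Here every responding virus is neutralized almost completely, so IC50 hides no activity.

1. We will fit the responding curves and call a virus sensitive if inhibition reaches 50% within the tested range.
2. We will cross-tabulate these calls against plasma calls, counting an ID50 above 100 as positive.
3. We will calculate Spearman's correlation between IC50 and ID50, with resistant viruses tied at the least potent rank.
4. We will report maximum inhibition for each virus, and breadth at IC50 and IC80.
5. We will test whether established epitope mutants that resist the antibody also lose sensitivity to plasma.

Overlapping calls, a strong negative correlation and concordant mutants will support a shared specificity. Plasma-sensitive viruses that the antibody leaves untouched will be recorded as breadth it does not explain.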